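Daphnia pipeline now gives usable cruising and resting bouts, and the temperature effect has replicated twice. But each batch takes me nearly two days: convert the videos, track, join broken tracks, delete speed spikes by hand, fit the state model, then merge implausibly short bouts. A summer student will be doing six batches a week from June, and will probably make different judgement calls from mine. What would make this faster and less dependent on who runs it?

I'd turn it into one script with fixed settings, and replace your manual decisions with rules tested against the batches you've already curated.

1. Reduce errors at the recording stage. Even infrared backlighting, masked edges and, if the assay allows, one animal per chamber should prevent many breaks and spikes.
2. Join tracks automatically only when there is one plausible match, starting with gaps under 0.5 seconds.
3. Flag speeds above roughly 1.5 times the fastest real movement in your warmest treatment. Treat these as missing, so they don't split bouts.
4. Fit the model once across all temperatures, save it and apply it to new batches. If it's a Gaussian hidden Markov model, single outliers can force switches, even with log speeds. Try Student's t emissions (five degrees of freedom), a shared covariance and a small, fixed switching probability, which limit each frame's influence. This may replace both spike deletion and merging, but check that real brief rests survive.
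5. Merge any remaining short bouts using one minimum duration, chosen from video. If many need merging, the model may be detecting individual hops, so average speed over a few hop cycles first.
6. Run everything, including conversion, overnight, with a report showing missing data, corrections and sample traces. The student then reviews only flagged videos, such as those missing over 10% of frames.

Before June, rerun both replicates and confirm that the temperature effect survives. Then have the student process one batch blind to temperature and compare results. If time is short, automate spike removal and bout merging first, since both are easy to script and depend heavily on judgement.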